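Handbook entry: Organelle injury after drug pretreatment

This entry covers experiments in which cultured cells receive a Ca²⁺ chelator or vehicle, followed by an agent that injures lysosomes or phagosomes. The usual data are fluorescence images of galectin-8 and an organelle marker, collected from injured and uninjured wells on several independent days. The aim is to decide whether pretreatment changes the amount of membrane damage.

1. Co-stain for galectin-3 and use it to measure damage. Its recruitment survives chelation, whereas BAPTA-AM can erase galectin-8 labelling despite continuing injury.
2. Segment the channels independently, so compartments lacking galectin-8 still count.
3. Compare injured-minus-uninjured mean galectin-3 counts per cell between treatments, paired by day, to control for background.
4. Report galectin-8 separately as a response. Its Ca²⁺ dependence is documented in macrophage phagosomes, and co-staining tests your system.
5. Check apparent protection and small lesions by preloaded dextran release, because galectin-3 favours extensive damage.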